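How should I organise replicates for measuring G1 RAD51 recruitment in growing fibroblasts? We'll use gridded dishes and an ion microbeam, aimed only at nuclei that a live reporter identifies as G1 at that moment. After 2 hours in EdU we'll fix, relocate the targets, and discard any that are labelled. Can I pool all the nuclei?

Replication helps only if the scored cells belong in the group, and a delay before scoring can let outsiders in. After whole-dish irradiation, cells damaged in G2 or mitosis probably divide and pass for G1 responders, which is why that design needs a parallel mitotic block. But this requires a G2 or mitotic cell to be hit. Your beam strikes only G1 nuclei, and you return to those same targets.

So use ordinary replication. Run three independent experiments, aiming for about 200 targeted and 200 mock-targeted G1 nuclei in each. Subtract the mock positive fraction within each experiment, and report the three differences with their mean instead of pooling nuclei.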